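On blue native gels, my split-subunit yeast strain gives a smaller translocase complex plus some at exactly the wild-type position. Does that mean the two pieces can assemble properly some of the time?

Possibly, but first rule out full-length subunit, which would run in the same place. There are three explanations to separate.

1. Full-length subunit is present, from a chromosomal copy, a retained covering plasmid or recombination between overlapping constructs. If the split slows growth, cells that rebuild the gene can spread even overnight in rich medium, since survival doesn't require them to keep both plasmids. Blot the same preparation on an SDS gel, with wild-type dilutions to show your detection limit. If it is there, discard the preparation, check the source by PCR and restart from a verified clone. Select for both plasmids from plate to final culture, and blot each preparation, as recombinants could keep both markers.
2. The pieces assemble, but the complex is fragile and partly falls apart during extraction. Try 0.5, 1 and 2% digitonin at constant protein concentration, alongside wild type. More of the smaller form with more detergent supports this.
3. The upper band lacks one or both pieces, since blue native gels can miss a small mass difference. Probe for each piece separately.

The most convincing test of assembly is an antibody shift. Add antibody against a tag on one piece before loading, and see whether the other piece moves with it. If the epitopes are buried, excise the band and run it on an SDS gel.

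With both pieces in that band and no full-length protein, you can reasonably say they assemble. Run an import assay before calling the complex functional.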